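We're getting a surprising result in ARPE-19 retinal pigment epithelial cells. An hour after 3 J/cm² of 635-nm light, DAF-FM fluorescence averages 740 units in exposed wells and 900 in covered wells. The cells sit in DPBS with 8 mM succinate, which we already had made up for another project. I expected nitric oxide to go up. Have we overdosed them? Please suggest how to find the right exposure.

Retest with pyruvate before you change the exposure. The fuel in the buffer can set the sign of this response. In retinal pigment epithelial cells, expect a dose like yours to give roughly 15% more signal with pyruvate, no clear change without substrate, and roughly 20% less with succinate at one hour. A dose series in your present buffer could simply map that decrease in more detail.

1. Prepare DPBS with 8 mM sodium pyruvate, with no substrate, and with your 8 mM succinate. Include 5 µM DAF-FM diacetate in all three.
2. Give every buffer both exposed and foil-covered wells on the same plate. Apply your existing light settings at 37°C.
3. Measure immediately, then about every 15 minutes for several hours. In pyruvate, the gap may narrow early and reopen near 90 minutes. Because the dye accumulates signal, estimate production rates from slopes.
4. Work out 100 × (exposed − sham)/sham using the sham from the same buffer and time. Your current figures give about −18%. List raw fluorescence beside it, since succinate baselines can be several times lower than pyruvate baselines, which magnifies percentages.
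5. Add nitric oxide scavenger wells and illuminated cell-free dye to check what the signal represents.
6. Only then vary the dose, using pyruvate and changing duration at fixed irradiance, because weaker light can yield more signal per joule. Look for a plateau around 3 J/cm².
7. Take the predicted direction and sample size for the main experiment from the pilot wells that match its buffer.

If the signal rises in pyruvate and falls in succinate, report both with the fuel named. Pyruvate supplies NADH to complex I and succinate feeds complex II, but that explanation is unproven, as pyruvate also scavenges peroxide and succinate enters intact cells poorly. The evidence covers only one line, wavelength and dye, and does not establish what happens in complete medium or the eye.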